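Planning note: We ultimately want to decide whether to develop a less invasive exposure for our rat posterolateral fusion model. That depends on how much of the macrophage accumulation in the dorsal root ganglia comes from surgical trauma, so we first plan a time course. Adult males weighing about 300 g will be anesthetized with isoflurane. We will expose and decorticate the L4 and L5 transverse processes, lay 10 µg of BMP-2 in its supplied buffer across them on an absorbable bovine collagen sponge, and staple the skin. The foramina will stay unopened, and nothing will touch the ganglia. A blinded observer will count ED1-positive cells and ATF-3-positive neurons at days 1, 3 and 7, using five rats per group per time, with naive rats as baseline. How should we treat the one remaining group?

The customary choice is the same operation with a buffer-soaked sponge. That would isolate the effect of BMP-2, but the decision here depends on the effect of surgery. A vehicle group measures that only if the sponge and buffer contribute nothing.

That cannot be assumed. Bovine collagen is a foreign protein that is cleared partly by macrophages, and it is likely to persist throughout the seven days. The usual BMP-2 buffer is acidic, although tissue should neutralize it fairly quickly. Unopened foramina prevent direct contact, but the ganglia lie close by and have permeable capillaries, so inflammatory mediators could still reach them. Any resulting ED1 signal would be wrongly charged to surgery, encouraging work on a smaller exposure that would still receive the same implant. This is a risk rather than an established effect, but the design could not detect it.

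Other concerns weigh less. Brief isoflurane anesthesia is unlikely to cause days of ganglion inflammation, and staples are properly part of the operation. Retraction may injure branches of the dorsal rami and induce ATF-3 without anything touching a ganglion, but that is exactly the trauma of interest.

Omitting decortication would isolate the exposure more narrowly, but would leave bone injury lumped together with the implant. Retaining it measures the whole surgical contribution and gives an approximate ceiling on what gentler access could save, barring a strong interaction with BMP-2.

The remaining group should therefore receive identical anesthesia, exposure, decortication and stapling, with no sponge, buffer or BMP-2, using five rats at each time. Counts approaching those of the full procedure would support developing a less invasive exposure, while counts near naive levels would point toward the implant. An intermediate rise seems most likely. Confidence in this choice of control is high, although the size of the surgical share remains uncertain.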